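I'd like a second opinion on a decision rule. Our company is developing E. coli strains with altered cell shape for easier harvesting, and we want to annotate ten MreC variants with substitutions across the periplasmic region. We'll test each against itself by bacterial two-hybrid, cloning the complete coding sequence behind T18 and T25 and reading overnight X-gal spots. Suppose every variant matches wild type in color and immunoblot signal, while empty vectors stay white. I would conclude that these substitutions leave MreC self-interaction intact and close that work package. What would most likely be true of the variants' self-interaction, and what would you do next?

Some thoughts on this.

With the tags at the N terminus, both cyclase fragments stay in the cytoplasm while MreC's main domain reaches the periplasm, so the topology is right. Matching immunoblots make degradation an unlikely concern, and white empty vectors exclude background from the fragments alone.

Once in the membrane, however, each fusion has other ways to meet its partner. Every variant retains the same transmembrane helix and most of the coiled coil and beta domain, so one damaged contact could be covered by the others. The reporter strain is also E. coli, with its own wild-type MreC and partners such as MreD, RodZ and PBP2. Two fusions could join the same native assembly and bring the cyclase halves together without binding each other properly. Soluble empty vectors test neither this bridging nor encounters from crowding in the membrane.

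The readout then compresses whatever differences remain. Cyclic AMP signaling and overnight X-gal accumulation saturate, and a simple dimer can look as blue as a larger assembly. Ten identical spots are thus quite plausible whether or not some substitutions disrupt a periplasmic interface.

My expectation is that most variants still associate in some form, but any that hit a self-contact could have weakened binding or lost higher-order assembly while looking normal. I cannot tell how many do, but I am fairly confident this screen could miss them. Liquid assays would improve resolution while leaving the bridging problem intact.

I would annotate them as positive in the full-length two-hybrid assay and keep the package open for one direct test. Purify the periplasmic regions without the membrane anchor and compare their oligomerization with wild type across a concentration series, for example by analytical ultracentrifugation, first establishing conditions where wild type measurably associates. Call periplasmic self-interaction intact only for variants that match there.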